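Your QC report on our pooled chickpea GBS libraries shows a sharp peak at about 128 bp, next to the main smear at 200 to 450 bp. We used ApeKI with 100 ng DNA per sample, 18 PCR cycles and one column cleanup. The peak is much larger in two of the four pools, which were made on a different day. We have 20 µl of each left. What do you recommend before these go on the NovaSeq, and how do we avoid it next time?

The 128 bp peak is almost certainly adapter dimer. Remove it before sequencing, because it clusters preferentially on the NovaSeq. I'd clean all four pools separately:

1. Keep 5 µl in reserve and bring the other 15 µl to 50 µl with 10 mM Tris.
2. Add 45 µl of AMPure XP beads (0.9×), bind for five minutes, wash twice with fresh 80% ethanol and elute in 20 µl without overdrying.
3. Rerun the traces, aiming for dimer below about 0.5% by molarity. The two worse pools may need a second round. Avoid going below 0.8×, which costs you short inserts.
4. If the peak persists, size select at about 180 to 500 bp by Pippin or gel, treating all pools alike so that they retain the same loci.
5. Quantify by qPCR before combining.

Dimer usually reflects too much adapter for the amount of digested DNA, so check that day's adapter dilution, DNA measurements and digestion. Next time, titrate adapters against 100 ng of fluorometrically measured DNA, trying about 1.8, 2.4, 3.6 and 4.8 ng in total, and choose the highest amount that gives no dimer peak. Replace the column, which retains dimers, with bead cleanups before and after PCR, and drop to 14 to 16 cycles if yield allows.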